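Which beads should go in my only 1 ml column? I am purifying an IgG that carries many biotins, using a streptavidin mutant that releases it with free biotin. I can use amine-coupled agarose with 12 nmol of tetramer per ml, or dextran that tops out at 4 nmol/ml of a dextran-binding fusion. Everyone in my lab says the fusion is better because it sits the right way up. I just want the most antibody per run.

Use the agarose. With a fixed bed, compare ligand density multiplied by targets bound per ligand. Reasonable starting guesses are 1.0 target per amine-coupled tetramer and 1.5 per oriented tetramer. That predicts 12 nmol/ml for your agarose and 6 for your dextran. Your colleagues are right about each molecule, but the dextran holds too few molecules to keep up. Those guesses are uncertain for something as large as IgG, so overload the column for 30 minutes, subtract the flow-through and washes from the input, and measure what elutes.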